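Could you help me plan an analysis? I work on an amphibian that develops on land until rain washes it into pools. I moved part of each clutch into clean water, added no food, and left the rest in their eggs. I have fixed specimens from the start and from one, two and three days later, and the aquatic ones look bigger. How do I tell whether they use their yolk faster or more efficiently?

Look inside both groups first. Unfed swimmers can have debris-filled guts and feces within two days, while siblings on land remain full of yolk. Examine each belly under a dissecting microscope, opening it if opaque, and record yolk, foreign matter and feces separately. Compare yolk loss and tissue gain only at ages before foreign matter appears. If the size gap emerges only later, name both yolk use and incidental feeding as candidate causes. Evidence for this feeding is limited, and even a full gut does not prove that it caused the growth.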